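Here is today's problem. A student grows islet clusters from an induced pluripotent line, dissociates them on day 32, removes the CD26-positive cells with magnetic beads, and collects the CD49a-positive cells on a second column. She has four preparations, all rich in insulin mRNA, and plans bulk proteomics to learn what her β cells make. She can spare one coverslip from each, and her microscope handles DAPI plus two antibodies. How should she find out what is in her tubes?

Everyone picks insulin first, and C-peptide would do equally well. The choice that matters is the second antibody, and it should be somatostatin.

You might expect δ cells to wash through the column, but they can stay with the β cells, perhaps making up a sixth of the sample. Choose glucagon, NKX6.1 or SLC18A1 as your second marker and they remain anonymous nuclei, while their proteins go into your β-cell catalog. Laboratories differ in what they see, and nobody should take CD49a on δ cells as the proven explanation, so test your own material.

First, plate thinly, because two touching cells can look like one cell with both hormones. Stain, and score several hundred cells per preparation. Insulin alone means presumptive β, somatostatin alone means δ, both means polyhormonal, and neither means something else.

Next, divide each count by the total number of DAPI-positive cells. The insulin-only share estimates purity, and the somatostatin-only share is your carryover. For a share p among n cells, the 95% counting margin is about 1.96 × √(p(1−p)/n).

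Then follow the cells through the sort. Run qPCR for INS, GCG and SST on the CD26-positive, CD49a-positive and flow-through fractions. If SST peaks in the CD49a fraction, that supports co-purification, however impressive the insulin enrichment looks. If GCG stays high or many cells are unstained, stain another aliquot for glucagon and SLC18A1.

Suppose the carryover is substantial. Call the sample β-enriched with δ cells, and compare the δ share between conditions, since a shift can masquerade as regulation, particularly of SST and HHEX. With enough replicates, put that share in your model as a covariate.

Finally, before claiming an important protein for β cells, co-stain it with insulin and with somatostatin. If δ cells show almost no signal, they are unlikely to be its source.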